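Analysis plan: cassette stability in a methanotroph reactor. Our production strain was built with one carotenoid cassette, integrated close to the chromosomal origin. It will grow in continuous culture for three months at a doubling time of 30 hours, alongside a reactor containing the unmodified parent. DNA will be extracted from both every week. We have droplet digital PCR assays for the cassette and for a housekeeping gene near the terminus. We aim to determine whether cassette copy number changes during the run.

We will measure the cassette against a single-copy gene within 10 kb of it, outside the homology arms and absent from the vector. Replicating chromosomes carry extra origin-proximal DNA, and slow growers may also replicate slowly. One cassette could therefore read roughly 1.5 against the terminus, and a change in growth could mimic gain or loss.

For each channel of the duplex, we will calculate λ = −ln(negative droplets/total droplets). The primary outcome is λ_cassette/λ_neighbor. Replicate parent cultures at matching growth conditions will establish the baseline and scatter, using the native insertion site against that neighbor. We provisionally expect 1.0–1.2.

Evidence for the size of this bias in slow growers is thin, so we will measure neighbor/terminus in both reactors at every sampling. Any cassette/terminus value will be divided by neighbor/terminus from its own extract. We will use neither a fixed correction nor a fork speed from another species.

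Reproducible departures from baseline will trigger sequencing, with tests for vector backbone and additional insertions if the ratio is high.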